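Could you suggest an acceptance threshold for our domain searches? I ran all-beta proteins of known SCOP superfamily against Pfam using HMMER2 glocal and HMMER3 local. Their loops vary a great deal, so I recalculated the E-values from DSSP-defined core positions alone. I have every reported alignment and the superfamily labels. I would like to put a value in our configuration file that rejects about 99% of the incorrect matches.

Your two lists arise differently. HMMER3 reports prefiltered, high-scoring fragments, while glocal HMMER2 also reports many poor full-length alignments. Probably partly for this reason, HMMER3's incorrect matches look stronger after core rescoring, even though HMMER2 sheds its loop penalties. Your file therefore needs two values.

Assign each superfamily all its corresponding Pfam models, and call hits to other models negatives. Withhold some superfamilies. Then sort each program's remaining negatives by core E-value, smallest first, and take the first percentile as that program's cutoff.

Expect something near 1e-6 for HMMER2 and 1e-9 for HMMER3. Using 1e-6 for both could let HMMER3's negatives through at about ten times your intended rate. Support for those values is narrow, so verify rejection and sensitivity on the withheld superfamilies, and look at strong negatives for true structural resemblance.

Give the passing counts as well, since your 1% refers to reported negatives and does not describe the accepted list. Repeat the exercise whenever versions, libraries, filters or reporting thresholds change.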